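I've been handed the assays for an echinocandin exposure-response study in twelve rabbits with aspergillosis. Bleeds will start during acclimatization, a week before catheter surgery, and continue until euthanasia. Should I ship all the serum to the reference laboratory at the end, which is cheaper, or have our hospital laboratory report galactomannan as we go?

The real difference is when I learn where each animal started. A test that can disqualify a subject is most useful before anything is invested in that subject. Afterward, it can only shrink the study.

Here the disqualifier is a high galactomannan index before infection, which some rabbits have persistently, for no known reason. They would resemble treatment failures and tend to push our exposure target upward. With one final shipment, I could only discard their response data.

I'll use the hospital, at least for baselines. I'll fix a cutoff, starting from 0.5, read the acclimatization bleed before surgery, and replace any rabbit still positive on a fresh sample. I'll repeat within a day before inoculation and hold randomization for the results. If a third fail, twelve will take about eighteen, but that fraction is shaky, so I'll test our first batch before ordering many reserves.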